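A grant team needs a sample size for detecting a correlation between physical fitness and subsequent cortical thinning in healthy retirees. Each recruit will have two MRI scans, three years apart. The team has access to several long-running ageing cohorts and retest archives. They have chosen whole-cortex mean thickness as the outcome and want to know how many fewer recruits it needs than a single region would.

Most people would credit averaging with reducing error alone. But each observed slope is true change plus error, with variance S + E/4.5 for this schedule. Both terms contain local parts that averaging removes, in roughly equal proportions. Reliability, R = S/(S + E/4.5), therefore barely improves. Correlations shrink by √R, so required recruitment scales roughly as 1/R, and little is saved.

Estimate S from adjusted percentage slopes with at least four scans spanning over four years, and E as half the variance of separate-day percentage differences. Repeat across cohorts before budgeting.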